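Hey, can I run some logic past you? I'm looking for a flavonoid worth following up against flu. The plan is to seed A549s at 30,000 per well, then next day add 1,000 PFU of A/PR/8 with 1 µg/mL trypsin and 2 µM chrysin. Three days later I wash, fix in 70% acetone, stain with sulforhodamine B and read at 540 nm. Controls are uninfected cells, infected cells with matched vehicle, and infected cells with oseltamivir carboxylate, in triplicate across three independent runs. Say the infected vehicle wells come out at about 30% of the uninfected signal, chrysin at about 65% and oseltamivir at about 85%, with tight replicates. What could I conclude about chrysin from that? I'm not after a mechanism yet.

The obvious reading is that chrysin protects the cells from flu-induced loss. Sulforhodamine B measures the protein left attached to the plate, and going from 30% to 65% recovers half of what infection removed. Oseltamivir recovers about 80%, which shows that the assay responds properly to a real antiviral.

The thing I'd wonder about is whether chrysin harms A549s itself, since you have no chrysin-only wells. That would matter a lot if you were measuring viral RNA or protein, because dying cells make less virus and a poison can look like an inhibitor. Your readout runs the other way, though. Killing cells or slowing their growth removes stainable protein, and your treated wells have more than twice as much as the vehicle wells. Any toxicity would be hiding some of the protection, and 2 µM is a low concentration for chrysin to cause much anyway. The wash and fixation also remove free compound, which is pale yellow and absorbs essentially nothing at 540 nm.

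So the obvious reading holds. At 2 µM, chrysin reproducibly gives about 50% protection against PR/8-induced cell loss in A549s, less than oseltamivir at the dose you used. Whether it acts on the virus or helps the cells withstand infection belongs to the mechanism work later. With that effect across three independent runs, you would have a flavonoid worth following up.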